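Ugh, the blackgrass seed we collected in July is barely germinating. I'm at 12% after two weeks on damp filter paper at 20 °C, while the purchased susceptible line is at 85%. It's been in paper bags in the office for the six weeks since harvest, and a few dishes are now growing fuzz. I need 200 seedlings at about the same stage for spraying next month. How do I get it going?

Your seed is most likely still dormant, which is normal six weeks after harvest, whereas the purchased line has had time to after-ripen. Field collections also contain plenty of empty seed, and that is usually what goes moldy.

First, squeeze or cut open 50 seeds. Firm, pale grains mean dormancy, while empty or mushy ones mean you need to clean the lot and sow more. Then start these together:

- Put most of the dry seed in paper bags at 30 to 35 °C for two to four weeks to speed after-ripening. Keep some back as insurance.
- Set up dishes of 50 filled seeds with 0.2% potassium nitrate instead of water. Give them about 17 °C for 14 hours in light and 10 °C overnight, since nitrate, light and alternating temperatures all encourage blackgrass.
- Chill a second set on nitrate at 4 °C for a week before moving it to those conditions.
- For the fuzz, treat seed before plating with 1% sodium hypochlorite for five minutes, rinse well, and space it out on paper that is damp without standing water.

After two weeks, use the better treatment on the warmed seed. If both are poor, try about 0.5 mM gibberellic acid, or remove the husks and nick the grain away from the embryo, which is tedious but manageable for a few hundred. If filled seed still won't go, a tetrazolium test will tell you whether it's alive.

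Start the main batch three to four weeks before spraying at two to three leaves. About 1,000 seeds gives you room to choose at 30 to 40% germination, but use 2,500 if it stays near 12%. Transplant those with roots just showing, holding early ones at 4 °C for a few days while the rest catch up. Give the susceptible line the same germination conditions, sown on two or three dates so that one batch matches.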